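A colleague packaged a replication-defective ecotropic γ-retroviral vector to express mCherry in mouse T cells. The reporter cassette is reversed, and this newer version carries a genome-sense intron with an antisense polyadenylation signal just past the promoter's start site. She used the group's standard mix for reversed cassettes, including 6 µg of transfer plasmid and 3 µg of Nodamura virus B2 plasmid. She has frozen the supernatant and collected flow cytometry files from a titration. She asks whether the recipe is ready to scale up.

I would remove B2 before scaling up. It belongs in the standard mix because ordinary reversed cassettes generate double-stranded RNA. Her intron already prevents that by ending the antisense transcript early, and it is spliced from the genome before packaging. With nothing left to rescue, B2 can reduce titer. It may bind the genome and hinder packaging, although this is unproven and evidence for the penalty is limited.

Her current files cannot reveal a loss, because every sample came from a mix containing B2. She should make at least three pairs of preparations, replacing the 3 µg of B2 with empty plasmid in one member of each pair. Using mouse target wells below 20% positive, she can calculate transducing units per mL as positive fraction × cells seeded ÷ supernatant volume in mL. Barely red producers are expected with this design.

If yield is poor without B2, she should look for splice sites flanking the packaging signal, which could compete with the intron, and move to a backbone lacking them.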